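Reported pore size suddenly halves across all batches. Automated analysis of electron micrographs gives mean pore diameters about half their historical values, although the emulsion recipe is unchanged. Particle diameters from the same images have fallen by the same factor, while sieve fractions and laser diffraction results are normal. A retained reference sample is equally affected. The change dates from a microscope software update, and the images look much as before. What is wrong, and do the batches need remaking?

The image scale is almost certainly wrong, and the batches do not need remaking. Pores, particles and the reference all changed by the same factor, which points to an incorrect pixel size.

• Most likely, the update doubled the pixel spacing by changing the default resolution, while the analysis kept its old calibration. Compare pixel dimensions in old and new files, and enter the correct scale.

• Alternatively, the metadata or magnification convention changed. Measure one particle manually against the scale bar, then image a calibration grating. If the bar itself is wrong, have the microscope recalibrated.

Reanalyze the original images taken since the update rather than simply doubling the results, because size thresholds may have excluded different pores. Confirm that the reference returns to its historical value.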